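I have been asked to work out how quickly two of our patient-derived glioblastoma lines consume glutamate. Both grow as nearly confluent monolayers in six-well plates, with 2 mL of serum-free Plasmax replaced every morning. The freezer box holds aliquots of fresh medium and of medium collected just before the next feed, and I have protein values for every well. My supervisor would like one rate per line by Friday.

Those aliquots probably can't give me rates. Such cells can remove the medium's roughly 100 µM glutamate within about 3 hours, then spend 21 near zero, so I would just be calculating what we fed them. Labs disagree on this, so I'll check our lines by sampling at 0, 0.5, 1, 2, 3, 6 and 24 hours beside cell-free wells. I'll take the early linear fall in µM per hour, subtract the cell-free loss, multiply by 2 mL and divide by mg protein to get nmol/hour/mg. Any exhausted freezer sample gives me only a lower bound.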